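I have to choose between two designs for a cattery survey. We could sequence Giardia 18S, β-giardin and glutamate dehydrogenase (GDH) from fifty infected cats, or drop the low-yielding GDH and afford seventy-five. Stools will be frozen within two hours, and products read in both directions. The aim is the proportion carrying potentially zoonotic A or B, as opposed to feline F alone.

Degraded DNA would be most people's first concern, but prompt freezing deals with that.

What strikes me is that the larger design calls a cat negative whenever two selective measurements concur. If they select alike, more observations only make a biased answer look precise. I remember this from X-ray work on leaves: hotspots and apparent background can match because only fairly metal-rich points give usable spectra. The unsampled dilute tissue possibly explains why bulk measurements differ.

My unsampled portion would be any assemblage that amplifies poorly beside F. Seventy-five cats would buy a narrower interval around an underestimate.

Specifically, 18S and β-giardin both often miss B, probably through template preference, so clean F at both doesn't rule out co-infection. The evidence is thin and may depend on primers, but GDH can uncover those cases despite its yield. I'll take fifty cats and three loci, checking the panel on known mixtures. One reliable A or B counts, even against two Fs. A cat with two Fs and no GDH product stays undetermined, and I'll give the number of those alongside my minimum estimate.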